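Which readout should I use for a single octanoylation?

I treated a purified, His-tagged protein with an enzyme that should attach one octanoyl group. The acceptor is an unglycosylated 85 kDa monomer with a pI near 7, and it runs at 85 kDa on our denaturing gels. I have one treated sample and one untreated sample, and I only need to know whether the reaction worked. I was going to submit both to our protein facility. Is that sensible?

Yes, submit both for intact mass. An octanoyl group can give a surprisingly clear SDS gel shift on a small acidic protein such as E. coli GcvH, whose mobility follows mass poorly. Your protein is large, is nearly neutral and runs where its mass predicts, so the ordinary reasoning applies. An extra 126 Da is about 0.15% of its mass, far too little to expect a separate band. Desalt the samples as the facility directs, compare the deconvoluted spectra, and look for a species 126 Da heavier in the treated one.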